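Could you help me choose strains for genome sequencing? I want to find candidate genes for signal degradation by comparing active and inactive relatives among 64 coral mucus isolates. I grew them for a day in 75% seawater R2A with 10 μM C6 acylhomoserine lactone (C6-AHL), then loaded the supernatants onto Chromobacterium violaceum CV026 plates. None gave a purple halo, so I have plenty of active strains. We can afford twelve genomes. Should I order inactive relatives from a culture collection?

A blank CV026 plate arises whenever too little intact signal remains or the biosensor cannot respond. Seawater R2A can produce that outcome with no bacteria in it. Your collection may therefore already contain many inactive strains, and comparing genomes under the present labels could be meaningless. Reclassify the isolates first, using cells transferred to phosphate-buffered saline (PBS).

1. Incubate 10 μM C6-AHL in sterile PBS and in your sterile medium for 24 hours at 30°C. PBS must give a strong halo. If the medium gives none, discard your original scores. Buffering it may not help, because the cause is unsettled.
2. Grow each isolate in seawater R2A, without AHL, until turbid.
3. Spin 0.5 mL at 7,000 × g for 5 minutes, remove all the medium and wash once with PBS.
4. Resuspend in 0.5 mL PBS containing 10 μM C6-AHL. Shake at 30°C and 150 rpm for up to 24 hours, together with cell-free PBS with and without AHL.
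5. Verify that the final pH is below 7.5, since alkalinity inactivates AHL.
6. Pellet the cells. Load equal supernatant volumes into 6 mm wells in LB agar overlaid with 5 mL of 0.7% soft agar containing overnight CV026 diluted 1:100.
7. Read after 24 hours at 30°C, accepting reduced halos only if the incubated AHL control is clearly purple.
8. Retest hits with cells heated at 100°C for 15 minutes. Persistent halo loss suggests adsorption or heat-stable activity.
9. Confirm depletion by ethyl acetate extraction and liquid chromatography with mass spectrometry. Percent loss is 100 × (1 − sample signal / incubated control signal).

Spend your twelve genomes on confirmed, heat-sensitive degraders and their closest negative relatives. Treat those negatives as provisional, because the transfer removes secreted enzymes and may stress strains that need salt.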